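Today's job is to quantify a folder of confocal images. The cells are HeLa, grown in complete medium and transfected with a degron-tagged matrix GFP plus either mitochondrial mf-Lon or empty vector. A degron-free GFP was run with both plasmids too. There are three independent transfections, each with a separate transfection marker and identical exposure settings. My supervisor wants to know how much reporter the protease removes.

Normally I would compare fluorescence with and without protease in growing cells, and the weakness of that comparison is that culture conditions can hide a working system. This happens in ade2 budding yeast, where mitochondrial mf-Lon shows little activity until adenine is depleted and growth slows. These images are of HeLa cells, though. Transfected human cells can degrade the reporter without adenine withdrawal, so the ordinary comparison is appropriate and the complete medium is fine.

I'll select cells using the transfection marker, since selecting by GFP would discard the best responders. After subtracting background, I'll average mitochondrial GFP intensity for each condition within each transfection. Percentage loss is 100 × (1 − mean with protease/mean with empty vector). The same calculation on the degron-free pair will show whether any decrease depends on the tag.

Partial loss, very roughly a third to a half or a little more, would be unsurprising in human cells. I'll report the three replicate values and their mean from the images I already have.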